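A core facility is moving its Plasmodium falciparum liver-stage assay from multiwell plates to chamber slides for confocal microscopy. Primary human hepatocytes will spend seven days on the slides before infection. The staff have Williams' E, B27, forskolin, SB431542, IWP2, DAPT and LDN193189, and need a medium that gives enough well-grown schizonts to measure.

**Most people would first add all five compounds to preserve differentiation. What should they expect?**

They will probably get fewer, smaller schizonts than with B27 medium alone. Host differentiation does not predict parasite growth.

**Are the ingredients therefore useless?**

No. Individually, IWP2 improves size, SB431542 improves counts, and DAPT improves both. These benefits fail to carry into the full mixture, for unknown reasons.

**How should the staff choose?**

They should test additives singly in serum-free Williams' E with B27, scoring schizonts. Any mixture must beat both that base and its best ingredient, with donor and sporozoite batch matched.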